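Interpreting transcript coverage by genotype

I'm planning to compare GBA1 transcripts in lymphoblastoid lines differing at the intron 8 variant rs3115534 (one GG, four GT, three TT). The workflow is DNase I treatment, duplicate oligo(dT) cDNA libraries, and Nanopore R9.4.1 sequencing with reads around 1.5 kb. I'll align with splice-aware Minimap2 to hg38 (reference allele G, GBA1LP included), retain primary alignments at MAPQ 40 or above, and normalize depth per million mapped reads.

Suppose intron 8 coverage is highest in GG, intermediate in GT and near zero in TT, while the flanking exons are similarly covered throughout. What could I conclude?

You could conclude that the G allele is associated with more intron 8 sequence in polyadenylated GBA1 RNA, consistent with dose-dependent intron retention. The size of the GG effect is provisional because it rests on one line, and the association alone does not separate rs3115534 from linked variants.

Similar coverage of the flanking exons argues against a simple difference in expression. DNase treatment and oligo(dT) priming limit genomic DNA and nascent RNA, and neither background should follow genotype.

Might the variant itself divert reads between GBA1 and GBA1LP? That would require one base to decide the alignment. Although the loci are very similar, a 1.5 kb read spans roughly dozens of distinguishing positions, ample even with R9.4.1 errors. One extra mismatch in T reads would rarely change their placement or push them below MAPQ 40, so it could not plausibly reduce TT coverage to nearly zero.

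Reads joining the intronic sequence to neighbouring exons will show whether all or part of intron 8 is retained.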